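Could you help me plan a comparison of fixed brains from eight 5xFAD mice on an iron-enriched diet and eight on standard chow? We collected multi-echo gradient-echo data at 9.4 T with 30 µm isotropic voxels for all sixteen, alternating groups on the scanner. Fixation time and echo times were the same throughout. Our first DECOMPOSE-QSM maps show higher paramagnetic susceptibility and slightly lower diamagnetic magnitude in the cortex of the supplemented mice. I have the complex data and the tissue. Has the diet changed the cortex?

That pattern can arise artificially when one group is scanned with larger voxels. In fixed amyloid-bearing cortex, coarsening raises mean paramagnetic susceptibility (PCS) while lowering diamagnetic magnitude (|DCS|), which can resemble added iron. All sixteen of your brains were acquired at 30 µm, however, so there is no resolution mismatch to explain the difference. Go ahead with an ordinary group comparison.

1. Code the samples so that whoever draws the regions does not know the diet.
2. Denoise the complex data and keep the same echoes for every brain. About 3–15 ms is workable at 9.4 T.
3. Run phase unwrapping, background removal, per-echo inversion and decomposition with one set of parameters. Confirm that PCS plus signed DCS approximates the echo-averaged susceptibility map. This checks consistency, although it cannot prove that the split is right.
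4. Outline the same cortical region in each brain, excluding vessels, bubbles and other artifacts.
5. Calculate each animal's mean net susceptibility, PCS and |DCS|, along with the diamagnetic fraction, |DCS|/(|DCS|+PCS).
6. Compare the diets with PCS as the primary outcome, and report the difference with its confidence interval. Welch's t-test on animal means is suitable if the animals are independent. Account for cage if they shared housing.
7. If you want plaque loading, detect plaques on DCS, check a subset against manual labels, and divide plaque volume by region volume. Report plaque means separately from cortical means.
8. Stain sections for ferritin and amyloid, since neither magnetic component is specific to one substance.

If the PCS difference holds across animals, report it as a difference between the diet groups measured at 30 µm. Agreement with the ferritin staining would support reading it as increased iron storage.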